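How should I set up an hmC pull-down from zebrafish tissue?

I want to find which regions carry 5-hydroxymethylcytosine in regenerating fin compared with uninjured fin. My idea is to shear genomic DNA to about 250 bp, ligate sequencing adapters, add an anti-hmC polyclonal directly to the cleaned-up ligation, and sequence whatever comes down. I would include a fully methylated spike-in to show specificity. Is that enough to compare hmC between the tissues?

You need one more step, which is to fully denature the DNA before adding antibody.

Your ligated fragments are double-stranded, and antibody binding to hmC can depend on the cytosine across the CpG. On short duplexes, the polyclonal Active Motif 39769 binds hmC facing methylcytosine (mC) or another hmC, but barely binds hmC facing unmodified C. That has not been established for other antibodies or native genomic DNA, but your question gives you no reason to keep the strands together. Replication puts unmodified C opposite existing hmC, so such a bias could make dividing tissue look poorer in hmC than it is. Your methylated spike-in would not expose it, because it only tests whether the antibody mistakes mC for hmC.

1. Purify the DNA, remove RNA and shear all samples to the same size range.
2. Ligate the adapters while the DNA is still double-stranded. Do not amplify yet, since PCR copies lack the modification.
3. Add your methylated spike-in, along with hmC-containing and unmodified controls, to equal amounts of each sample. Set aside some of each as input.
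4. Heat at 95°C for 10 minutes in low-salt buffer, then plunge the tubes into ice water. This step matters most, because it removes the partner strand's influence.
5. Promptly add cold binding buffer and antibody, and incubate at 4°C.
6. Capture on protein A/G beads, wash, elute and purify the DNA.
7. Confirm by qPCR that the hmC control is enriched over the other two.
8. Amplify and sequence both the enriched material and the inputs.

The resulting maps will show where hmC is enriched, though not which cytosine originally faced it. Immunoprecipitation of fully denatured DNA needs no correction for the partner, so call peaks against input and compare regenerating with uninjured fin across your biological replicates.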